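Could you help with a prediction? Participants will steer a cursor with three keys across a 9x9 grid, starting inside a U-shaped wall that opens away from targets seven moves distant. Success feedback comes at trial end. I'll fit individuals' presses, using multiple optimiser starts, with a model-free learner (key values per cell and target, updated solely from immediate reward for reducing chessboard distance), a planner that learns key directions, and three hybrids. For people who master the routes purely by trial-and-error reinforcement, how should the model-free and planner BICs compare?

BIC rewards whichever model assigns high probability to the actual presses, so the first thing to check is whether your model-free learner can represent a mastered route. A simplified reward rule would be harmless if every correct move brought the cursor closer to the target. Here, however, the U opens away from the target, so every successful route requires early moves that fail to reduce chessboard distance.

Your learner gets no reward for those moves, and nothing carries later success back to them. It will favour any available move towards the closed end of the U and, at best, be indifferent where no key reduces distance. A person learning from end-of-trial success can come to make the detour reliably. The model will keep predicting those presses poorly, while a planner that routes around walls will predict them well. That likelihood cost accumulates on every mastered trial and should readily outweigh a small difference in parameter penalties. Multiple optimiser starts cannot repair it, and hybrids using the same component inherit it.

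Add a temporal-difference learner, such as SARSA with eligibility traces, rewarded at the goal. Then simulate each model on your grid and check that fitting recovers the one that generated the data.

As specified, the planner will probably have the lower, better BIC even for people who learned purely by reinforcement, so its victory would not show that they planned.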